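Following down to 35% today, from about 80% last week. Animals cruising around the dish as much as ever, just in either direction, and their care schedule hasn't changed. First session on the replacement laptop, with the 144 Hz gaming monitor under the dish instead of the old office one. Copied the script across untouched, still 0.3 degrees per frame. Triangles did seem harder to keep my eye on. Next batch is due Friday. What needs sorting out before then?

The new monitor is almost certainly running your pattern too fast. If the old one was 60 Hz, 0.3 degrees per frame has gone from 18 to about 43 degrees per second, which would also explain why the triangles were harder to watch.

Time one full rotation with a stopwatch. It should take 20 seconds, and I expect you'll get about 8. Either set the display to 60 Hz or change the step to 0.125 degrees per frame. The lasting fix is to rotate by 18 degrees per second multiplied by elapsed time. Time it again afterwards with the laptop plugged in, since battery mode can change the frame rate.

If the speed turns out to be right, look at the picture. A different resolution or display scaling changes the triangles' physical size, so measure them against the old screen. Match brightness and contrast too, and switch off motion blur reduction, dynamic contrast and adaptive sync, which can cause flicker or brightness shifts.

Before Friday, run about ten of today's animals at both speeds, alternating which comes first. Following should return to around 80% at the slower one. If it doesn't, plug in the old monitor, check its timing and use that for the batch. Mark today's data as collected with a different stimulus, and retest those animals if you need their scores.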